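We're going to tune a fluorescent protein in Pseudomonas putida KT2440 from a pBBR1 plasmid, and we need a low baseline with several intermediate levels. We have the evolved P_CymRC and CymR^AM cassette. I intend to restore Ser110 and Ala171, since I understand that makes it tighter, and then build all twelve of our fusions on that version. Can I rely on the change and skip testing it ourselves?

No. On pBBR1 in E. coli and Burkholderia cenocepacia, restoring both residues lowers uninduced expression and widens the titration range, but that ranking is not established in Pseudomonas. With twelve constructs depending on it, run one small comparison first.

Make two GFP plasmids that differ only at repressor positions 110 and 171, keeping P_CymRC and the codon-optimized gene in both. Grow them in KT2440 in triplicate under your usual conditions, with ethanol alone and a cumate series at equal ethanol volumes. A reasonable starting series is 2.5 to 200 µM, extended if the response is still climbing. Calculate (fluorescence − blank fluorescence)/(OD600 − blank OD600). If the uninduced readings sit near background, blot for GFP to help separate them.

If the revertant is tighter and reaches the brightness you need, build the fusions on it. Otherwise, choose the version whose dose range suits your intermediate levels. Should both leak too much, test a single-copy insertion or another induction system before cloning the twelve.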